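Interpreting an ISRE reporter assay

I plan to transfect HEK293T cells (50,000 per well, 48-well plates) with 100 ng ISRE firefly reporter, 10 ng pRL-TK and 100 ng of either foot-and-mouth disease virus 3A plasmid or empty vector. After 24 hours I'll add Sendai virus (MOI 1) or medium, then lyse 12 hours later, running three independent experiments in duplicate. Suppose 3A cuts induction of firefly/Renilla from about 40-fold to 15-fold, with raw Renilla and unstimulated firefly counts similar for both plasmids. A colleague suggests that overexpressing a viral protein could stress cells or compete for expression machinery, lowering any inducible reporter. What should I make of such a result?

I picture one of these cells taking up all three plasmids and spending a day accumulating 3A on its internal membranes. It also makes Renilla and a trickle of firefly. If 3A were draining its expression machinery or making it sick, both should suffer. Luciferases turn over, so counts at 36 hours should register a sustained slowdown.

Then Sendai arrives. Over the next few hours, the cell senses viral RNA through RIG-I, activates IRF3 and secretes interferon, driving the ISRE both directly and through its interferon receptor. At 12 hours it should still be responding. Could infection tip a 3A-laden cell into collapse? To explain a drop from 40-fold to 15-fold, it would have to lose about 60% of its induced output while its Renilla stayed normal. That seems unlikely, as does competition that spares two other signals. Even strongly induced firefly takes only a small share of its ribosomes.

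I also wonder whether the cell simply sees less viral RNA. But 3A is not an obvious entry inhibitor, and Sendai sensing needs little replication, so I have no particular reason to favour that explanation.

I would therefore read the result as 3A inhibiting Sendai-induced ISRE activation by about 60%, with the unchanged Renilla and basal firefly counts arguing well against general stress or competition. It doesn't yet locate the block or establish its role during foot-and-mouth infection. Next I would compare an IFN-β promoter reporter with direct interferon stimulation of the ISRE, to separate interferon production from response.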